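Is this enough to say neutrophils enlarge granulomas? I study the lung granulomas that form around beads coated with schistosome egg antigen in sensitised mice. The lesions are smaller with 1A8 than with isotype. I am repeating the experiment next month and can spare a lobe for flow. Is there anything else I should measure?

Most people would just verify neutrophil depletion. However, these granulomas are rich in eosinophils, which can express Ly6G and vanish with 1A8 too.

Count eosinophils per lobe in both groups, gating CD11b-positive, Siglec-F-positive, CD11c-low cells regardless of Ly6G. Stable numbers support your interpretation.

If they fall, compare anti-CCR3 with its own isotype, checking that it spares neutrophils and at least matches the eosinophil loss. Unchanged granulomas then point toward neutrophils. Smaller ones mean eosinophils could explain both results, so claim only that anti-Ly6G treatment shrank the lesions.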